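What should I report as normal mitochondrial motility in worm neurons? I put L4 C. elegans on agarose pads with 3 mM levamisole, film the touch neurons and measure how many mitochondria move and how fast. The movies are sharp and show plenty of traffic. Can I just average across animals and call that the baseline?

Use drug-free restraint, such as a microfluidic membrane, for your baseline. Expect that dose of levamisole to roughly double the moving fraction, even inside a device, while cutting anterograde speed by about a quarter. Your averages would overstate one and understate the other.

The evidence covers just one neuron type, stage and dose, so check yours. Image device-only, drug-only and device-plus-drug worms, keeping device pressure fixed. Compare moving/total per animal, and speed separately. If both drugged groups agree and differ from device-only, the drug is responsible. Never pool treated and untreated movies.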